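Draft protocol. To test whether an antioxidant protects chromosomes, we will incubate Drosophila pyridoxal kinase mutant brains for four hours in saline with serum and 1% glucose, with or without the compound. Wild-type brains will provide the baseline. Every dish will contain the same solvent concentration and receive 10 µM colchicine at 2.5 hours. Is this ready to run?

Comments. Solvent effects need no further control, since the dishes are matched.

The draft does, however, take an equal dose of a preparative drug to mean an equal effect. Cells in different metabolic states can differ in sensitivity, so one group may be poorly prepared despite faultless handling.

Here wild-type spindles will disappear, whereas about 40% of mitotic mutant cells in glucose will keep theirs, perhaps through microtubule stabilization. You may lose scorable metaphases from the very group against which protection is judged. Amend the protocol as follows.

1. Include 1.7 mM tyrosine in every dish from the outset, dissolving it in warm saline and cooling before adding serum. It approximately halves resistance without detectably affecting breakage.
2. Confine pyridoxal phosphate to a rescue control. It improves arrest but suppresses breakage, which could mask protection.
3. Stain parallel brains for tubulin, including antioxidant-treated ones, whose response is unknown.
4. Score extra glucose-treated mutants without tyrosine to confirm that breakage agrees.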